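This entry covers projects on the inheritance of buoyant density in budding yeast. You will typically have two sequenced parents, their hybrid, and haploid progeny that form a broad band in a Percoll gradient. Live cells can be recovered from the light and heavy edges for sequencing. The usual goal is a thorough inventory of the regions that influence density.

A quick map from first-generation progeny could wrongly suggest that only a few loci matter. Gradients separate cells by net phenotype, so linked alleles pushing density in opposite directions can escape detection.

1. Randomly mate the progeny and sporulate them, twice. This is the crucial step, because separating opposing neighbors adds detectable loci and sharpens their positions.
2. Keep these generations large and unfractionated, since early selection could eliminate alleles with their neighbors.
3. Fractionate over a million haploids of one mating type, keeping each 5% extreme for contrast.
4. Repeat the gradients only if no meiosis is sacrificed, because repetition mostly enlarges signals already uncovered.
5. Sequence both fractions, plus controls from before and after mock fractionation, to estimate false discoveries.
6. Calculate G = 2Σ O ln(O/E) from observed and expected allele-by-fraction counts. Sign it by frequency difference to distinguish opposing neighbors, tricube-smooth over roughly 40 kb, and call extremes beyond a control-based threshold.
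7. Compare replicated locus counts with a first-generation map, because support comes from fluorescence sorting and outcomes vary between labs.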